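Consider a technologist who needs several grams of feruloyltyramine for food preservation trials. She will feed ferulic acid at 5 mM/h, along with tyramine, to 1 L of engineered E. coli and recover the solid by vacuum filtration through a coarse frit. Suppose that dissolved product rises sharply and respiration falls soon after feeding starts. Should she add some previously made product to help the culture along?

She should keep feeding and add nothing, as respiration should recover within about five hours. Seeding at feed start is attractive because it abolishes the rise in dissolved product, but it does not prevent the fall in respiration. It can be expected to make the frit clog more easily without improving the titer.

This guidance rests on little data. Timing freshly harvested seeded and unseeded broths through identical frits will test it, and seeds are worthwhile only if both flow well and the titer increases. Her default is to allow spontaneous precipitation and filter immediately after harvest.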